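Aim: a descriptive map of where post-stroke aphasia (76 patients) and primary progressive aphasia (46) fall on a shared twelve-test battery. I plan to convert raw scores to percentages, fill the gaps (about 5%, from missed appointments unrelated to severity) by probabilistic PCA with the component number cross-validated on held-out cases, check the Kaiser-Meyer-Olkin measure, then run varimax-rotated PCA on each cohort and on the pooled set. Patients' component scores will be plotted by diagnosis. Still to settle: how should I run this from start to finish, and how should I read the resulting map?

Run the analysis as planned, use the pooled solution for the map, and read it as a description of graded differences between patients. The imputation is very unlikely to change the picture.

Component-based imputation does pull filled values towards the fitted structure, which would matter if gaps were extensive or concentrated in the most impaired patients. Here they amount to roughly 73 of 1,464 scores and are unrelated to severity. About 90% or more of patients will typically have both scores for any pair of tests, so observed data dominate the correlations. Cross-validation further limits overfitting. Any strengthening of the loadings should be slight, with little scope to invent a factor.

First, convert scores to percentages, with higher always meaning better, and inspect their distributions. Choose the component number by held-out prediction error, then impute. Check the Kaiser-Meyer-Olkin measure for each cohort and the pooled set, looking for at least 0.6. Run PCA on the correlation matrix, apply varimax, and name each component from its strongest loadings, roughly 0.5 and above. Compare the cohort solutions by matching their loading patterns, since order and sign are arbitrary, and expect more noise in the group of 46. Similar patterns support common axes, while differences show where the pooled axes are a compromise. Finally, plot every patient's pooled scores, coloured by diagnosis, and report the loadings and variance explained. Scores from the separate cohort analyses are on different scales and should not share a plot.

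On the map, zero is the average of these patients, so a positive score means relatively preserved performance and can still be impaired. Overlap indicates similar profiles on this battery, separation along an axis indicates a difference in the abilities loading on it, and spread within a diagnosis shows how much variety that label contains.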